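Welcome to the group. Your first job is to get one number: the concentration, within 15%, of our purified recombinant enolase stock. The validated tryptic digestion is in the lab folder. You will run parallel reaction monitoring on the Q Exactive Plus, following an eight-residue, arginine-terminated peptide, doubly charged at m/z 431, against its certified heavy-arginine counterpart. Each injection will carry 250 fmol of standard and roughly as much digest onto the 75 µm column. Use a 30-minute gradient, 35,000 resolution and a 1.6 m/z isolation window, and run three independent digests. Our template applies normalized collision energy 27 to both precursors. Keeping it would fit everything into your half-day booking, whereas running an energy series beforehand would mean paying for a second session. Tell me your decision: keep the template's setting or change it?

The concentration comes from the ratio of light to heavy fragment signals, so collision energy matters only if it biases that ratio or leaves too little signal to measure.

Bias would require the two forms to fragment differently. They share sequence and charge, and the usual carbon-13 and nitrogen-15 arginine label has a negligible effect on fragmentation. Assuming that 10 Da label, the heavy precursor lies near m/z 436, so the same normalized setting delivers almost the same energy to both. Any inefficiency therefore cancels when matching fragments are compared. Cross-contamination between the two isolations is not a concern either, since a 5 m/z separation lies well outside a window extending 0.8 to either side.

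Weak signal could justify optimization for a trace analyte or an unusually resistant precursor. Here, however, a short, doubly charged tryptic peptide is just the kind that ordinarily gives good y ions at 27, and 250 fmol on a 75 µm column is typically orders of magnitude above the quantification limit. Even a severalfold loss of fragment yield should leave ample signal. Interference is also unlikely to demand a different set of fragments, given a purified protein and 35,000 resolution.

The errors most relevant to a 15% target are digestion recovery and pipetting. An energy series improves neither, while the validated protocol and three independent digests already address recovery and repeatability. A second session might buy somewhat taller peaks, but it is very unlikely to change the reported concentration.

Keep normalized collision energy 27 for both precursors and complete the measurement in the half-day booking.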